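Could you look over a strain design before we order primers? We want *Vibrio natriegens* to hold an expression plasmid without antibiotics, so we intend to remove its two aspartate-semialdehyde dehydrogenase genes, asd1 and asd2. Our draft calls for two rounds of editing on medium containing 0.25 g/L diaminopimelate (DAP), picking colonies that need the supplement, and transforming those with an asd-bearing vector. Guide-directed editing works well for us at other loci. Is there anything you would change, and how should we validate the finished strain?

Move the transformation forward, so that the asd-bearing vector is already in the cells when you remove the second gene. Your draft depends on a double mutant surviving on supplied DAP. That works in *E. coli*, but in *V. natriegens* you should expect to recover no such mutant. The suspected reason is that too little DAP enters the cell to support wall synthesis.

Start by checking your genome for every Asd isozyme. Two are known to be active, and either can be lost without supplements. Delete asd1, but do not take that success as a sign that feeding works, because asd2 is still doing the job.

Next, put asd1 under a constitutive promoter on your expression vector and transform the single mutant. This gene supports growth alone and encodes the more active enzyme in vitro. Give the vector an origin and a temporary antibiotic marker compatible with your editing plasmid, and make sure it contains neither the asd2 guide target nor the homology arms.

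Now delete asd2 on your normal salt-supplemented medium, with selection for both plasmids. You should not need DAP. Run the same edit in an empty-vector strain on DAP plates. If only the complemented cells yield deletions, your editing is sound and chemical rescue is the likely failure.

Drop the supplement-dependence screen, because correct clones will grow without DAP. Instead, amplify each locus with primers outside the arms, sequence the products and confirm that no chromosomal copy survives.

Finally, cure the editing plasmid, withdraw antibiotics and measure the fraction of cells keeping the vector over a fermentation's worth of generations. A curable helper can stand in if your vector is not ready, provided its replacement goes in before you cure it.

This is routine handling of an essential gene, though unproven for this particular construction, and the warning comes from unsuccessful deletions in a single background. Should you ever need a plasmid-free host, first repress a tightly controlled asd copy in the mutant and see whether a DAP concentration series restores growth in the presence of lysine, threonine and methionine.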